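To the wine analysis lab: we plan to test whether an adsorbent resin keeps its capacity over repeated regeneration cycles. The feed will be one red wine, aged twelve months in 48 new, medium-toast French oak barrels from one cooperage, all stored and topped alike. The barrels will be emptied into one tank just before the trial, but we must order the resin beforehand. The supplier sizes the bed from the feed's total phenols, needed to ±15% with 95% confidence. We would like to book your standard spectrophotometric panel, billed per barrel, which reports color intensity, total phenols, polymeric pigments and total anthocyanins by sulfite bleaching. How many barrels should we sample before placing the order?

The number you need is the average of 48 barrels, since blending will erase their differences. They hold one wine and have had the same wood and handling, and most of a red wine's phenols come from the grapes. I would expect a barrel-to-barrel standard deviation of around 5% of the mean, which points to a small sample.

With that spread, and allowing for having to estimate it from the samples themselves, three barrels give a 95% interval of about ±12%, and four give about ±8%. Four would still meet your limit if the spread approached 10%.

If the tank nevertheless came in far from a carefully measured four-barrel average, my first suspect would be the wood. Even one cooperage's barrels differ in grain, toast and oxygen entry, and oak aroma compounds can vary widely as a result. But oak adds only a modest amount to a large, shared pool of grape phenols. If it supplied a tenth of the reading and varied by 30%, the total would vary by only 3%. An odd barrel that you missed would matter little either, since one that was 50% off would shift the blend by about 1%.

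Differences in oxygen and sulfur dioxide could make color, anthocyanins and polymeric pigments more variable. However, those figures don't size your bed, so they shouldn't set your sample count. Total phenols, read by ultraviolet absorbance, should be steadier because pigments that combine still absorb there. Nor should a clean transfer to the tank change that reading much.

Sample four barrels, chosen at random from all 48, and give the supplier their mean total phenols with its interval and units. Draw each at mid-depth, clear of the lees and before the next topping. When the results arrive, confirm that their standard deviation is no more than about 9% of the mean before ordering. The spread is my estimate until then, but I am quite confident that four will be enough.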